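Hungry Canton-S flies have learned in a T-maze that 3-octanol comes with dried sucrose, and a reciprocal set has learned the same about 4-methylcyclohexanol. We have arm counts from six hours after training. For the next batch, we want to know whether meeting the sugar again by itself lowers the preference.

Each score is (rewarded-odor choices − other choices)/total, averaged over reciprocal sets. A treatment difference therefore requires sugar to change later choices, and that depends on where it is eaten. Sucrose in maze tubes, or with a novel odor, leaves memory intact. Sucrose in housing vials weakens it, even in vial-trained flies, so a change from the training context is not the cause.

It follows that you should give five minutes on dried sucrose in unscented agar housing vials, then subtract that score from a plain-paper control's. One laboratory supplies the evidence, so check both containers yourself.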